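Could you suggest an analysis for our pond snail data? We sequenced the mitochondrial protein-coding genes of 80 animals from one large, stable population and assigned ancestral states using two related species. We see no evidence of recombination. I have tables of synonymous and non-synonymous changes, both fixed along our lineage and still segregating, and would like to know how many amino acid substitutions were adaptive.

Estimate a = kA − kS × PA/(PS + 1), where k counts substitutions, P polymorphisms, A non-synonymous changes and S synonymous changes. Your main decision is which polymorphisms enter P. In fully linked mitochondria, sweeps carry mildly harmful mutations to fixation. High-frequency variants record this, so the customary 15–75% window tends to exaggerate adaptation.

First, split unfixed variants by derived frequency into low (below 15%), medium (15–75%) and high (above 75%). For each class, calculate R = PA/(PS + 1). Obtain WA and WS by averaging i × (number of variants carried by i snails) over every i in that class, including zeros. Then compute these diagnostics, bootstrapping whole sequences:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

Clearly positive D1 with a positive 15–75% estimate suggests hitchhiking, so include everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so keep 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection, whatever D1 shows, and both windows may underestimate badly.

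Please report both estimates with their counts.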